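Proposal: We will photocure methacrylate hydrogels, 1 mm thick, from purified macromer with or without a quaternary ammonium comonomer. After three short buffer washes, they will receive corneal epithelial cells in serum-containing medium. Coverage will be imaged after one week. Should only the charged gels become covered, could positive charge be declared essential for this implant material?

Review: The purity claimed here belongs to an ingredient, whereas the cells will meet a cured slab that has barely been washed. Curing seldom incorporates everything. When leftovers hinder cells and one formulation compensates for them, that formulation can seem uniquely hospitable.

Your ammonium groups could be doing just that, leaving the uncharged gel to bear the full effect of any free macromer. You would overestimate the benefit of charge and perhaps commit the implant to an unnecessary comonomer.

For methacrylates and corneal cells this is only a suspicion. However, rinsed thiol–acrylate gels made from purified prepolymers can suppress glioblastoma colonization, probably through leachables, while high charge hides the problem. Dialysis can bring the neutral gels level. Please add cured gels of both compositions dialyzed for several days, with daily water changes, and seed them alongside the briefly washed ones. Disinfect both groups identically, recheck stiffness, and test the charge-by-purification interaction across biological replicates. If uncharged gels catch up after dialysis, drop the claim that charge is essential.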